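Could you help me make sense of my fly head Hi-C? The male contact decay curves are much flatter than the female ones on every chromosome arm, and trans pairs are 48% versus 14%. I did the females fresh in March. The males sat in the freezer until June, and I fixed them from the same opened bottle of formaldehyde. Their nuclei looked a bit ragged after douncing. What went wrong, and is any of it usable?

Most likely the male nuclei were damaged by freezing and thawing before fixation. Broken nuclei allow random ligation, which raises trans pairs and flattens the decay on every arm, and the ragged appearance fits. Aged formaldehyde may have contributed by under-fixing them. A sex difference wouldn't plausibly produce 48% versus 14% trans.

The female data look usable. The male data may support coarse observations, such as large rearrangements or the presence of strong boundaries, so check whether familiar domains show at 10–25 kb. I wouldn't use them for a quantitative sex comparison, because sex is completely confounded with handling, and neither balancing nor deeper sequencing fixes that.

For the repeat, I'd do the following:

- Process both sexes together, with at least two biological replicates each.
- Use fresh heads and a new ampoule of methanol-free formaldehyde, typically 1–2% for 10–15 minutes at room temperature. Homogenise in the fixative, since cuticle slows penetration, and count that time as part of the fixation.
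- If you need to pause, quench, wash and snap-freeze the fixed pellet for storage at −80°C.
- Dounce gently and inspect the nuclei with DAPI, both after isolation and after digestion. Stop if they're ragged or leaking DNA.
- Sequence about a million pairs per library first, looking for a trans fraction near your female value. A ligation gel isn't enough, because random ligation also shifts DNA upwards.

If you need to know the cause, run fresh and frozen heads with old and new formaldehyde, and sequence all four shallowly. High trans in both frozen samples implicates storage, while high trans in both old-fixative samples implicates the bottle. Otherwise, just replace both.

If the remaining frozen males are irreplaceable, grind the heads in liquid nitrogen and let the powder thaw directly in fresh fixative. Frozen tissue often works this way, but freeze and process the comparison females identically.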